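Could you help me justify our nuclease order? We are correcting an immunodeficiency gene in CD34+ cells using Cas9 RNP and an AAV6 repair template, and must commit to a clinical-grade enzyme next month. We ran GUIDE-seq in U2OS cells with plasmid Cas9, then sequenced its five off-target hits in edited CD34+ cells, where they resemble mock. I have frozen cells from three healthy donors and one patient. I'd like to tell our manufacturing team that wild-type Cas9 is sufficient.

Hold the order until you have tested predicted sites in CD34+ cells too. So far, you know only that five sites lack detectable indels. The U2OS experiment feels like the harsher test because plasmid expression lasts longer, but uncommon breaks may never pick up a tag, and susceptibility can shift with cell type and delivery. Your product could be measurably edited at a site you haven't sequenced.

1. Run a genome-wide homology search, for example with COSMID. Start with at most three mismatches in the guide's 19 PAM-proximal bases.

2. Pool those candidates with your five, and budget for dozens of amplicons. This step matters most. Do not trim the list using U2OS results, since a site can be silent there and edited in progenitors.

3. Edit CD34+ cells with wild-type RNP at the planned clinical dose and delivery settings. Deep-sequence the full panel alongside mock cells from the same donor. Aim to resolve indels around a tenth of a percent, and judge each site against its own background.

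4. Confirm borderline signals in your remaining donors and the patient sample.

5. If any site is edited, compare high-fidelity Cas9 side by side and resequence the affected sites. Check that on-target indels, template integration and viability hold up. Don't count on a shortened guide, which may help at one site and leave another unchanged.

6. Order wild-type enzyme if the full panel supports it. Otherwise, favor the high-fidelity version if it removes the signals and preserves correction.

7. In the justification, give the source of the candidates, the number tested with each enzyme and the detection limit. Explain that no panel is exhaustive and that short amplicons miss large deletions and rearrangements.

The evidence behind this advice is narrow and doesn't establish how often sites are missed. Your own donor comparisons should decide the purchase.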